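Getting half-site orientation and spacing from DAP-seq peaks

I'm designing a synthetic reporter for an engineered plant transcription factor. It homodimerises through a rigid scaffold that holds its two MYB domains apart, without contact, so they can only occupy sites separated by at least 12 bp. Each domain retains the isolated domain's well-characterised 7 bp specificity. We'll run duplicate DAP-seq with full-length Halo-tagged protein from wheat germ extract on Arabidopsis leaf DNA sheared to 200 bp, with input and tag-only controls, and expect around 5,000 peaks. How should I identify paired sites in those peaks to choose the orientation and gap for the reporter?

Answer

The choice of method turns on whether each half of a paired site still looks like the known 7 bp motif. When two domains touch or their sites overlap, the combined sequence can differ enough that scanning with the monomer motif misses it. Your domains make no contact, sit at least 12 bp apart and retain their specificity, so that concern does not apply, and discovering a composite motif from scratch would add little.

Fragment length is not much of an obstacle either. Two half-sites and the minimum gap span 26 bp, which fits easily within 200 bp, and the exact spacing comes from the sequence rather than the width of the peak. Leaf DNA keeps its methylation, which may hide some sites, but it is unlikely to favour one particular gap across thousands of unrelated loci.

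What does shape the analysis is that 7 bp matches are common, and some peaks may reflect binding by just one domain. Incidental second matches should spread across spacings, whereas a rigid dimer should concentrate them in one orientation over a narrow range of gaps, possibly with a weaker preference a helical turn away. Comparing against genomic background separates that signal from chance, and 5,000 peaks should be ample for a strong preference.

So use an ordinary motif spacing analysis. Take peaks reproduced in both replicates and enriched over your controls, and scan about 100 bp either side of each summit, on both strands, with the known matrix. Classify every pair as direct, inverted or everted, and record the gap between the inner edges, from 12 bp upwards. Count each configuration once per peak and compare its frequency with that in unbound regions matched for length and GC content. Build the reporter from consensus half-sites in the most convincingly enriched orientation and gap, using peak strength to break ties. I fully expect this to reveal the preferred binding geometry without any further experiment.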